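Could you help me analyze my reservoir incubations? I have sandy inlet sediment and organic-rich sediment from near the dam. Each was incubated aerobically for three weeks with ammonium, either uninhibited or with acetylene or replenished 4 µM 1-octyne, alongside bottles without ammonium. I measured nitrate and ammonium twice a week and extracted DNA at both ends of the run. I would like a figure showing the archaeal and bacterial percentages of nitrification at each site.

The usual approach assigns the octyne rate to archaea and the remainder to bacteria, but this counts any bacteria that escape inhibition as archaea. Escape can be substantial and may differ between your sediments, creating a false site contrast.

Start by running qPCR for both groups' amoA on every extract. Bacterial growth in octyne bottles that made nitrate means you should abandon subtraction.

In that case, fit all four treatments together, one site at a time. For each group, use r = f × vmax × B × C/(K + C) and dB/dt = Y × r − k × B. Here B is cell density, C is ammonium, vmax is the maximum rate per cell, K is half-saturation, Y is yield and k is decay. Nitrate production is the sum of both rates. Fix f at one without inhibitor and zero with acetylene. Under octyne, keep archaeal f at one and estimate bacterial f.

Use Bayesian fitting with literature priors and log-transformed observations. Plot percentages from the integrated uninhibited rates, trusting them only where both nitrate and gene counts fit well.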